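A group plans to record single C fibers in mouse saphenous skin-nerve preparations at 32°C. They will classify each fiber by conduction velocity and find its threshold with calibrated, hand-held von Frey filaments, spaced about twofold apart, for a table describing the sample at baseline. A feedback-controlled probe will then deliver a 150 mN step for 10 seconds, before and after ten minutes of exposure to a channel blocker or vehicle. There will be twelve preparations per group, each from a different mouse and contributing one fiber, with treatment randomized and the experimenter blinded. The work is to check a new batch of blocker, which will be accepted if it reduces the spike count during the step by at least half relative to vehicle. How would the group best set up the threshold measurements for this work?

How precise the thresholds need to be depends on what will be done with them. Here they fill a table describing the fibers at baseline, while acceptance of the blocker rests on spike counts during a step delivered by a separate, feedback-controlled probe.

Hand-held filaments have real limitations. Twofold spacing places a threshold only within a broad interval, the angle and speed of application vary, and tip diameter changes along with force. These would matter if the aim were to detect a modest shift in threshold after treatment. No such comparison is planned, and an error of one filament would neither alter a spike count nor seriously misdescribe the sample. Fiber classification is also unaffected, since it comes from conduction velocity.

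Could the threshold testing nevertheless influence the batch decision? Repeated probing can fatigue or sensitize C fibers, but brief applications near threshold are generally mild beside a ten-second step at 150 mN. They also precede treatment in both groups, and the vehicle group captures any drift between the first and second steps. Coarse thresholds might conceal some difference in sensitivity between groups, but allocation is random, each fiber supplies its own baseline response, and blinding prevents the operator from handling the groups differently. The step should lie well above threshold for most mechanically sensitive C fibers, and the first recording will show directly whether there are spikes to block. With one fiber per mouse, the twelve observations in each group are independent.

Measuring thresholds with controlled force ramps would give finer numbers, but it would add stimulation and time to recordings that must stay stable through the drug exposure. That cost would buy no improvement in the acceptance test.

The group can confidently keep the calibrated, hand-held filaments as planned, applying them in ascending order with the same response criterion for every fiber and tabulating the median and interquartile range. Nothing more elaborate is warranted for this purpose.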